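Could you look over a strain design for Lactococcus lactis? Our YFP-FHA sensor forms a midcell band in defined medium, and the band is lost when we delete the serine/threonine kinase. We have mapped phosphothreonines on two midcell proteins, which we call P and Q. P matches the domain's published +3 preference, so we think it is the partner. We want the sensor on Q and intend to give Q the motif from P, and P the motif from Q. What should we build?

Build strains that reveal why the sensor chooses its partner. Matching a peptide preference does not settle that in a cell, and after your exchange P could still recruit while Q stays invisible.

First, establish the partner. Make separate threonine-to-alanine mutants of P and Q and measure midcell fluorescence relative to cytoplasm. Examine morphology in your defined medium, because a mutant that looks healthy in broth may not look healthy there. I will assume that P proves responsible. Losing its site may erase the band even though Q is still phosphorylated.

Second, express a few FHA domains that favor different peptides. If every one tracks P, then P may dominate the available phosphothreonine by being plentiful, exposed or slowly dephosphorylated. That would remain a hypothesis, but motif editing might do little to overcome it.

Third, make your exchange from −2 to +3 and verify phosphorylation of both products. Read it as a measure of how much the motif matters.

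Fourth, look for what the exchange leaves behind. This step and the next deserve most of your time. Run AlphaFold3 with the domain and each full-length phosphorylated protein. Both may score well, so compare the actual interfaces and their predicted aligned errors. Seek a patch found only on P, which could lie well beyond the motif and touch an FHA loop outside the usual binding site.

Fifth, test that patch from both directions. Build a P mutant, a sensor mutant and the double, borrowing sensor loop residues from an FHA homolog that is not recruited. The contact gains support if each change weakens the band and the pair weakens it further. Confirm that phosphorylation and sensor amounts are unchanged, and inspect for bright clumps, since aggregation also drains the band. These images will not give you affinities.

Finally, try giving Q both the patch and the motif, or screen other domains, in cells lacking P's phosphosite. Neither approach has been shown to work. Accept a new band only if it needs the kinase and Q's threonine, then retest with P's site restored if your experiment requires it.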